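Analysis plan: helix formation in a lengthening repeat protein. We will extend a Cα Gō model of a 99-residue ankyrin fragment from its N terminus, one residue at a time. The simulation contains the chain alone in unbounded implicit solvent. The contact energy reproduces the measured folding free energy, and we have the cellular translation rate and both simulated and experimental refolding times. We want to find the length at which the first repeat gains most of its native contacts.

Rapid growth can inflate native contacts when a chain is confined in a ribosome tunnel, apparently because residues enter faster than they diffuse out. This chain grows in open solvent, with no tunnel to fill, so no allowance for outward transport is needed.

We will therefore set the interval in the usual way, multiplying the real time per residue by the ratio of simulated to experimental refolding time. This preserves the competition between growth and folding. We will then average the first repeat's native contacts over independent trajectories at each length and read the onset from that curve.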